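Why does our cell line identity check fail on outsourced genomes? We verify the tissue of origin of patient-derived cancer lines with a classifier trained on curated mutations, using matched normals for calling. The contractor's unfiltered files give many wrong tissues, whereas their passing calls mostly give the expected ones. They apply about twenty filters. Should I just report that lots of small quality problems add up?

That conclusion needs testing, because twenty filters do not imply twenty equally important problems. A single false substitution tied to a particular context can do most of the damage, probably because it shifts every line's profile in the same direction.

Record accuracy for both file versions using identical lines and model weights, averaging runs if the model samples mutations. Tissue by tissue, count rejected, passing and training calls in the 96 trinucleotide categories. Shortlist categories in excess across unrelated tissues, and see whether they cluster in homopolymers.

Then strip out one candidate at a time, using flags to preserve its genuine mutations. Calculate (new accuracy − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). A value near 0.8 is plausible for a dominant artefact, though the evidence is slim and may not transfer to cultured lines. Repeat on lines you set aside, and check that discarding the same number of other rejected calls helps less. Move to cumulative removal only if no category stands out.

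Whatever you find, base the identity checks themselves on fully filtered files.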